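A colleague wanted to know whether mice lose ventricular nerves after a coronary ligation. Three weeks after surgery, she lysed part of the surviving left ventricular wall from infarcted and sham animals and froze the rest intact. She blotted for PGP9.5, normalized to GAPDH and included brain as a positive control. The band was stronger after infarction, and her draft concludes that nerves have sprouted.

The blot cannot support that conclusion. PGP9.5 is UCHL1, which cardiomyocytes express normally and increase after infarction, even far from the scar. Her band could have strengthened while nerves disappeared. The sham lanes do not measure innervation either, since roughly three quarters of the healthy signal seems to come from muscle, although that proportion rests on little evidence. Neither GAPDH nor brain lysate reveals which cells made the protein.

She should return to the intact tissue and take these steps.

1. Cut and post-fix a test piece to see whether fibers survived freezing.
2. Label PGP9.5, cardiac troponin T and tyrosine hydroxylase in sections matched for region, depth and orientation.
3. Set thresholds against myocyte staining in each group, and accept only fiber-shaped profiles outside myocytes. Whole-field brightness would repeat her original error.
4. Divide fiber area by myocardial area, average within each mouse, and divide by the sham mean.
5. Record myocyte size, because enlarged cells spread fibers apart.

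Sprouting becomes credible if fiber density rises and tyrosine hydroxylase agrees. For now, her draft can claim only increased myocardial UCHL1.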